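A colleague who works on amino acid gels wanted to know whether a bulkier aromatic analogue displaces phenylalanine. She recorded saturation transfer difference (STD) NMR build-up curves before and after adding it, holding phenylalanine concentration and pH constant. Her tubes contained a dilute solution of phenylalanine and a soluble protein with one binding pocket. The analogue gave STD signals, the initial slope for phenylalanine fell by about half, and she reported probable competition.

Her reading is sound. A falling STD response becomes ambiguous when saturation comes from self-assembled gel fibres, which have no fixed site count and can take in an additive while gaining solid material. Here it comes from a dissolved protein with one pocket, so the number of sites is fixed and there is no network to join. The analogue's signal, together with the weaker phenylalanine response, supports displacement. She can proceed with the usual competition titration and estimate the analogue's affinity using the dissociation constant of phenylalanine.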